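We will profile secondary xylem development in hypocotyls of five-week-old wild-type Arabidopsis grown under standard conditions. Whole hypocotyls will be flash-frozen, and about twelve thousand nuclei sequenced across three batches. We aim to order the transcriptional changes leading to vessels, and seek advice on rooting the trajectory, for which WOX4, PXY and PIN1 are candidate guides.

Reviewers often fear digestion stress, but nuclei from frozen tissue undergo no protoplasting. I considered instead whether a few genes can locate an origin. That fails when a second population carries the same signature. In debarked poplar, ray parenchyma can outrank the depleted cambium for these genes, turning an endpoint into an apparent beginning, although results are mixed and workers on such stems should check their own.

That confusion requires rays, and normally grown Arabidopsis has none. Whole hypocotyls also retain their cambium. The conventional approach is therefore appropriate: cluster the nuclei, place the root in the cambial cluster where the three markers peak together, and order the xylem branch toward the vessel cells expressing secondary-wall genes.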